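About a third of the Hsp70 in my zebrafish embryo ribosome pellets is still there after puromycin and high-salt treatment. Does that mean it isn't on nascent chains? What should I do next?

No, not by itself. Puromycin release is often incomplete, so that third could still be on nascent chains. It could also be in aggregates or other large particles that pellet alongside ribosomes, or bound to the ribosome itself. Your treatment might even create such binding, since it splits the subunits and may expose flexible protein segments that Hsp70 treats as clients.

I'd work through it in this order:

1. Check that release worked. Omit cycloheximide and emetine, and use 1 to 2 mM puromycin with 500 mM potassium acetate and 2 mM magnesium, for 15 minutes on ice and then 15 at 28 to 30 °C. Blot pellet and supernatant for puromycin. Signal in the pellet means reacted chains are still there, although unreacted ones will be invisible.
2. Run treated and untreated samples on 10 to 50% sucrose gradients, alongside one given 25 mM EDTA. This is the most informative test. Hsp70 that shifts with the subunits is probably ribosome associated, whereas material that stays put or reaches the bottom is probably independent.
3. Add 2 mM Mg-ATP before repelleting. Release suggests ordinary client binding, though it won't distinguish nascent chains from aggregates or exposed ribosomal proteins.

If Hsp70 stays with a subunit after chain release, direct binding becomes worth testing by crosslinking MS. Contacts on the subunit interface, far from the exit tunnel, would suggest binding acquired during the prep and say nothing about engagement in the embryo.

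Deyolk the embryos and normalise to a large subunit protein throughout. Stage matters too, because most ribosomes in the first few hours are dormant and carry no nascent chain.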